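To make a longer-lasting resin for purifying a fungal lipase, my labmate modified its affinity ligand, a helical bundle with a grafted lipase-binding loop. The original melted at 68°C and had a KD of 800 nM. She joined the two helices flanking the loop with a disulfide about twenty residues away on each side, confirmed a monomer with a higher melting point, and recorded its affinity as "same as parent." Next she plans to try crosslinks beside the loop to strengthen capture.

That affinity entry needs a measurement. Even a heat-resistant bundle can have splayed helices, and fastening their far ends may reposition the loop. Such a bond can strengthen binding over tenfold and outperform nearby ones, although there is too little evidence to say how often. She should compare this variant with the parent, a junction crosslink and a crosslink from the loop to another helix. After scouting from 5 nM to 50 µM, she should run twofold series around each KD and choose by affinity and off-rate. She may already have her best ligand.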